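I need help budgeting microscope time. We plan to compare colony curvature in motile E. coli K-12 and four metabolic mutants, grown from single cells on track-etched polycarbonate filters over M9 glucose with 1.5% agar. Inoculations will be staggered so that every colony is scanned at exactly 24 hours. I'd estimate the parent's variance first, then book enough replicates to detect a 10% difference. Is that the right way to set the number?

Age differences across a long imaging session would usually bother me, but your staggered starts take care of them.

Look instead at what your variance will contain. You have put a sheet between the organisms and the firm medium that is supposed to confine them. Confinement doesn't necessarily carry through an added layer, and if the subjects can roam, their wandering gets counted as unavoidable biological noise.

On PVDF over hard agar, motile K-12 does move, and its colonies become asymmetric and inconsistent. I can only suspect the same of polycarbonate. If it happens, your calculation will demand extra scans, and even those will yield averages of shapes that have no single radial profile. You could use up the booking and still miss a subtle mutant.

Since 1.5% agar is no guarantee of stationary cells on a filter, settle the background before the sample size. Delete fliC, which encodes flagellin, and grow that strain beside the wild type on your polycarbonate. At 24 hours, compare outlines, profiles along several directions, and agreement between independent cultures. If motility matters there, the deletion should give rounder, more repeatable colonies. In that case, build all four mutants in the ΔfliC parent, leaving the adhesin genes alone. There is no established figure for how much the variance falls, so measure it in that parent and calculate your replicates from the new value.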